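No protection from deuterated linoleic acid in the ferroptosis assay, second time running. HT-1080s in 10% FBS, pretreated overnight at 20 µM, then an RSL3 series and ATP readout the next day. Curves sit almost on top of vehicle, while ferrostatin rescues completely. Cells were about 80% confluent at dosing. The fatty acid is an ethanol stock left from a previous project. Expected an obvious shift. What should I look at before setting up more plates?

I'd suspect the old stock first, then too little incorporation. The ferrostatin rescue says your assay works.

- Check the label. You need bis-allylic deuteration, at carbon 11, and the common d4 mass spectrometry standard lacks it. Even the right compound may have oxidised, so replace it if its history is uncertain.
- Serum lipids compete for incorporation. Try 20, 50 and 80 µM on BSA for 24 to 48 hours, keeping it present during RSL3 treatment.
- Dose at 40 to 50% confluence with twofold RSL3 steps, since crowding and wide spacing can obscure a shift.

Run one plate comparing old stock, fresh stock, ordinary linoleate and BSA vehicle, keeping ferrostatin. If fresh material also fails, confirm phospholipid incorporation by LC-MS or try bis-allylic deuterated arachidonic acid.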